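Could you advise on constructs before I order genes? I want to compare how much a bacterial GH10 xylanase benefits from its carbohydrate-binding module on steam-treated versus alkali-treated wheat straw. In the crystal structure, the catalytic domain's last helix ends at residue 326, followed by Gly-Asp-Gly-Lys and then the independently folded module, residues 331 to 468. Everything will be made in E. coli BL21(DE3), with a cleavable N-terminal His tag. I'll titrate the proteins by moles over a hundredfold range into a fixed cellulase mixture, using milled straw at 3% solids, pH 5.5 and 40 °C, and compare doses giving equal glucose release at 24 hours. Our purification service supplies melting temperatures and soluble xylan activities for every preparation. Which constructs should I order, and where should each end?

The main choice is where to cut, since a damaged catalytic domain would make the module look more useful than it is. Cut too close to residue 326 and you risk fraying the last helix. Go much further and you carry an unfolded piece of the module, which could aggregate or be clipped. Gly-Asp-Gly-Lys gives you a short, polar tail between those outcomes, so 330 is a natural end.

Could removing the module still destabilise the enzyme over 24 hours? Some modules do support their neighbours, but yours folds independently, 40 °C is fairly mild, and the melting temperatures and soluble xylan activities you already receive should expose a substantial defect. I see no reason to order several endpoints in advance.

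Binding itself can help or hurt. It concentrates enzyme on the straw, but can also strand it on lignin, which steam treatment generally leaves more of than alkali does. That difference is part of the net benefit you want to measure. Likewise, targeting tends to matter most in dilute suspensions and fade when substrate is crowded, and 3% solids is dilute enough to give it a fair test. Very high enzyme doses could conceal a benefit and very low ones give little extra glucose, but your hundredfold molar titration is well suited to finding the range between.

Would you need a binding-dead mutant or the module alone? Those would help explain a benefit, by separating binding from bulk or testing whether attachment is required. Neither is needed to measure its size on two straws.

I am confident that two constructs will do. Order the full-length enzyme ending at residue 468 and the catalytic domain ending at Lys330, each followed directly by a stop codon, with the same mature N terminus and cleavable His tag.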